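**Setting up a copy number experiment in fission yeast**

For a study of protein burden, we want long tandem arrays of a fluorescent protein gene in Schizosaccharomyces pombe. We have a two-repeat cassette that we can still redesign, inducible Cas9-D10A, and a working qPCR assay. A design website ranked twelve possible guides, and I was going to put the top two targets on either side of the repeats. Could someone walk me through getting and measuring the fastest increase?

**Accepted answer:** Aim for one strong nick and one clearly weaker nick. Two strong ones can be less than additive or produce no expansion, whereas even a guide that does little alone can multiply a strong partner's effect. That rests on a few pairs in budding yeast, with no established best ratio, so test it in pombe as follows.

1. Rank the guides experimentally, using single-nick expansion or a plasmid reporter whose fluorescence is restored by nick-induced recombination. Choose a colour distinct from your cassette. Website scores predict expansion poorly.
2. Place a strong target on one flank and a different target, with roughly a third to half its solo rate, on the other. Express both guides. Build alternatives with other partners, including a weak one.
3. Include an origin that works in pombe within the repeated unit. Expansion is thought to come from broken forks restarting out of register, and an internal origin helps.
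4. Retest each guide alone in the finished cassette, alongside the pair and a no-guide control. Do not skip this, because a strong guide can become weak at a new position and still be a useful partner.
5. Induce at least three cultures per condition for about three days, then measure mean copy number by qPCR.
6. Count generations by summing log2(final density / initial density) across passages. The rate is (final copies − initial copies) / generations.
7. Calculate synergy as the pair's rate divided by the sum of its solo rates. Values above one suggest cooperation. Test the interaction by two-way ANOVA, correcting for multiple comparisons.
8. Choose by absolute rate, since tiny solo rates inflate synergy. If expansion stalls, try weakening one side.
9. Confirm tandem structure with long reads, and select clones by fluorescence and growth, because output may peak at intermediate copy number.

If you only need a modest increase, one nick may be enough.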